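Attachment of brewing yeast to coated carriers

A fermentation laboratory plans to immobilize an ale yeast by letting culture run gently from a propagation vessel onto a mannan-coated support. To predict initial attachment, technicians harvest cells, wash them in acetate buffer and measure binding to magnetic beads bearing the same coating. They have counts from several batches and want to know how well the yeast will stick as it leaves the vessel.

The sample must represent cells that have never been packed into a pellet. Some yeast adhesins respond to force, apparently by clustering into patches that bind more strongly. For cells displaying Als5p, one centrifugation and gentle resuspension can increase binding by well over half. If the ale yeast behaves similarly, washed samples will overpredict attachment. The evidence for this pelleting effect is narrow, and each new adhesin requires its own test.

First, remove the need to wash. Propagate the yeast in a buffered medium that also supports binding, for example synthetic medium with 50 mM MES at pH 5.5. An existing unbuffered culture can be used directly once its pH has been checked. Determine density on a portion that is then discarded, and make any dilution gently with matching medium.

Next, prepare three treatments in that medium, using triplicates from at least two cultures. Treatment U is merely swirled into suspension. Treatment S is centrifuged, for instance at 3,200 × g for three minutes, and gently resuspended. Treatment V is prepared like S and then vortexed at 2,500 rpm for one minute.

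Slowly deliver 1 mL of each into tubes and add beads at about one per ten cells. Shake at a constant 170 rpm for a set period of ten minutes or less, because prolonged agitation is itself a stimulus. Separate the beads magnetically, wash them lightly once, and free the cells with twenty minutes in 1 M NaOH. Withdraw the beads and convert OD600 to cell number with an in-house calibration. Cells held in flocs contribute to this total.

The value to report is U. The ratio S/U quantifies the preparation artifact, while V/U expresses total inducibility. Comparing V with S alone is inadequate, since partly activated cells can still respond further.

Washing is acceptable if adhesion proves insensitive to force. Otherwise, any required change of buffer must be validated by carrying it out with the culture's own medium and confirming agreement with U.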